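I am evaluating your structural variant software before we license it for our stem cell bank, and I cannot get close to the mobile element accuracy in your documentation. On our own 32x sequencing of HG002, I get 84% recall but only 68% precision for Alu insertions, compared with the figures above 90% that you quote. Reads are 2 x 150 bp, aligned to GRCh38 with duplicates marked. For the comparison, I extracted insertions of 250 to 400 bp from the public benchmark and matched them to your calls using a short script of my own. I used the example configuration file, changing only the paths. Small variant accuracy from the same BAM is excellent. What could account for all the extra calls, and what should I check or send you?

My best bet is that the comparison is counting real insertions as false positives. Your small variant results make a general BAM problem unlikely. I would check these in order:

- Calls may lie outside the benchmark's confident regions, where it cannot judge them. Restrict both sets to the BED file for that structural variant release, and confirm it is for GRCh38, since the older GIAB v0.6 is on GRCh37.
- Your script may match too strictly. Target site duplications and poly(A) tails shift positions and lengths, so allow about 100 bp in position and initially ignore length and genotype.
- The sets may contain different things. Your size window excludes truncated Alus and includes non-Alu insertions, lowering precision and recall respectively. Annotate benchmark insertions with RepeatMasker, and compare its Alus with only our PASS Alu insertion calls.

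The quickest test is to apply the BED file, then look up the remaining extras in the unfiltered benchmark. Cross-check your script with Truvari, disabling sequence comparison for symbolic alleles.

If precision stays low, check whether the extras cluster near reference repeats. Ordinary pairs reaching into a reference Alu can produce pair-only calls up to about one fragment length away. Less often, 7SL RNA loci, which resemble Alu but are annotated separately, produce false calls of any evidence type within about 200 bp. If either pattern appears, filter those calls and recheck recall.

Then inspect 20 unmatched calls in IGV alongside public HG002 HiFi reads. Calls lacking long-read support would point to our caller or the example settings. In that case, send us the VCF, configuration, log, software version, script, benchmark release and BAM slices around those calls so we can reproduce it.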